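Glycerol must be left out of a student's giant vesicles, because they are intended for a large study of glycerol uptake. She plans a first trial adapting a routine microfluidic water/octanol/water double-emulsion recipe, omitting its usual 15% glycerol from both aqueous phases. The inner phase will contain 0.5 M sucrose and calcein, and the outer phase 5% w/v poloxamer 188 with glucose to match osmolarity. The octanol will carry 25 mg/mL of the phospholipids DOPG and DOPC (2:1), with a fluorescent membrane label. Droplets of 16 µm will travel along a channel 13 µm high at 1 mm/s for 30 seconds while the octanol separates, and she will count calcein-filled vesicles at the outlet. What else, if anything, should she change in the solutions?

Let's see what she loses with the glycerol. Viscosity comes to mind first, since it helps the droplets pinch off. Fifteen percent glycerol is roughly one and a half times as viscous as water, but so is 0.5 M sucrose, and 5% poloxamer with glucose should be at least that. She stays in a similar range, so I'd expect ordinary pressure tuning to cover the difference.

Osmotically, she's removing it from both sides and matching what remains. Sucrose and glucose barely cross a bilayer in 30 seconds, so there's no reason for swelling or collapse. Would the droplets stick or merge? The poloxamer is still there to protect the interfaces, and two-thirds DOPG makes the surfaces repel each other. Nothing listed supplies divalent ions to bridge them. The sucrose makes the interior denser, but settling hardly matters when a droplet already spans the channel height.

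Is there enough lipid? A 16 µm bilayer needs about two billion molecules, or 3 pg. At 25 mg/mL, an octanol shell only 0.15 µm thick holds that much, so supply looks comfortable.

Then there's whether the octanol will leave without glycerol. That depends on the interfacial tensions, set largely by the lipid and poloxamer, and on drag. But if poloxamer helps set the forces that peel the oil off, could 5% make that step too rough? I've been thinking of it purely as protection, and her reason for trusting that amount is a recipe that also had glycerol in it. The bilayer left behind is fragile, so she could get excellent separation and still collect no vehicles.

I can reason as far as that suspicion. It takes an experiment to show that it really happens: with no glycerol, 5% poloxamer sometimes destroys practically the whole batch as the oil pulls away. It doesn't happen in every lab, and nobody has pinned down why. Going down to 0.1% can rescue the vesicles, though that fix hasn't been widely tested.

So the poloxamer is what I'd change. She should start with 0.1% w/v outside and 0.02% inside, adjust the glucose to match, and leave the lipids and channel alone. A brief run at the original 5% will tell her whether the reduction matters in her hands. If that run gives bare oil drops against a glowing background, while the dilute one gives thin labelled rings full of calcein, she has confirmed both the problem and the cure.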